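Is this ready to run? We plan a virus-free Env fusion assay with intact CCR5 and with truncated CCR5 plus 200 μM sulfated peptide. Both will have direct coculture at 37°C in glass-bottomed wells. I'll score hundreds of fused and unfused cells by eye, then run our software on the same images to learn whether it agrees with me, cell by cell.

Two unlike receptors share one schedule, which can penalise whichever is further from its best conditions. Mass spectrometrists meet this when a default collision energy weakens the useful fragments of highly charged peptides.

Your rescue may well be low. Truncated CCR5 appears to engage slowly and only with peptide bound, so measuring its capacity calls for two hours near 27°C with peptide throughout, before warming.

But that misleads only if your conclusion depends on how much fusion occurs. You are comparing two readings of identical images, and a cell that fails to fuse is unfused for both. Run the direct coculture as planned, and tally the disagreements.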